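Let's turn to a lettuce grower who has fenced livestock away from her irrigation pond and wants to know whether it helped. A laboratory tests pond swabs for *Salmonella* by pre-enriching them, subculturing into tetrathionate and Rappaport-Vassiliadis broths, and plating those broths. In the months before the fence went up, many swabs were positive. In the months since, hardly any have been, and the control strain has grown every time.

Can we credit the fence? Not yet. Those plates tell us only what made it through the selective broths. Both broths can come up empty while the pre-enrichment contains *Salmonella* that would grow on agar, and their recovery can sag for months. Such a spell would look just like a successful fence. Stress from life in water may be responsible, though that is unproven, and a well-fed control tells you nothing about stressed cells.

So give the organism a way around the broths. When you inoculate them, also streak the pre-enrichment onto XLT-4, working at BSL-2. Incubate at 37°C, look at 24 and 48 hours, then purify and confirm up to three suspect colonies. A confirmed isolate from anywhere makes the swab positive. "Not detected" requires all three routes to be negative.

We have little evidence on how widely this loss occurs, so measure it monthly: positives missed by both broths, divided by all positives. And compare periods only on routes they share, or you will confuse a change in method with a change in the pond.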